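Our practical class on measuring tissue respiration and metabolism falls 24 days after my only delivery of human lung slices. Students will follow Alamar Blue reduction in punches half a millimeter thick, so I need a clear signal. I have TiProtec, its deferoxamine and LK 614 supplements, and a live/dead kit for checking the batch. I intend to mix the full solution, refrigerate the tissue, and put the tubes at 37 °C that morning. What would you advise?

Make up the TiProtec without either supplement. Both bind iron, and although they cost lung slices little over a fortnight, three to four weeks followed by warming in the same tubes could make your students' signal two to five times weaker. Your kit would probably miss this, since it tests whether membranes are intact. Instead, record a fresh Alamar Blue baseline and assay spare punches after rewarming on day 24. The effect is not widely confirmed, so store some matched punches with supplements too, and give the class the more active set.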